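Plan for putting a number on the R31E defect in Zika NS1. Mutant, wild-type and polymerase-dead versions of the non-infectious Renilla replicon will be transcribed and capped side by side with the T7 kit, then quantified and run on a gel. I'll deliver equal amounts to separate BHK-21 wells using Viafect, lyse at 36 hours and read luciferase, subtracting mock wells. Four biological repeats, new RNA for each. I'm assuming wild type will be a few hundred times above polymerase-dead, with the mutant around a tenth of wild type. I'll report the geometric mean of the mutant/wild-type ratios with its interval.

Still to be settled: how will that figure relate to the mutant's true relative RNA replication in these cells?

Your ratio assumes that delivery and initial translation cancel between separate wells. They won't cancel exactly, since capping, RNA integrity and transfection all vary. But mimicking this defect would take a consistent tenfold disadvantage for the mutant. A single codon change in NS1, well downstream of Renilla, is unlikely to cause that, and parallel, gel-checked preparations made afresh each time turn those differences mostly into scatter within your interval.

Luciferase from unreplicated input also doesn't cancel, and mock subtraction leaves it in. However, if wild type is 300 times polymerase-dead and the mutant is 30 times, correcting gives 29/299, or 9.7% instead of 10%. That floor would matter only for a much weaker mutant.

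Finally, luciferase could compress the difference if wild type had long since plateaued. At 36 hours a Zika replicon is probably still accumulating or just levelling off, so I'd expect little distortion.

Your geometric mean should therefore be a fair estimate of the mutant's relative RNA replication, with no substantial bias in either direction. Report it as about 10% of wild type at 36 hours, bearing in mind that it measures accumulated amplification and doesn't imply a tenfold slower copying rate.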